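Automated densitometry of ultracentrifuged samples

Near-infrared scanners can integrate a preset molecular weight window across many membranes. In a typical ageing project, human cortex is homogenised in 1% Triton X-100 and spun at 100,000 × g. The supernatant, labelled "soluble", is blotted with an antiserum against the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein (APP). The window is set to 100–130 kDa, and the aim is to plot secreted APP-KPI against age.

The Triton went in before the spin. Solubilised full-length APP therefore stays in the supernatant, and it runs too close to secreted APP to be distinguished by size. Anti-KPI cannot establish secretion in these samples.

The preset window adds a separate error. It can capture a band at about 100 kDa, perhaps APLP2 or immature APP, that goes undetected by antibodies to the cleaved ends of sAPPα and sAPPβ.

Use the scanner's second channel to reset it. On a 7.5% gel, pair rabbit anti-KPI with mouse anti-sAPPα, and test sAPPβ in adjacent lanes. Narrow the window to the KPI band that coincides with the upper sAPPα band, putting the boundary in the valley below it. The lower sAPPα band represents APP695 and cannot vouch for any KPI signal. Log the 100 kDa band separately if your antiserum shows it, since it has been characterised in very little material.

Plot the normalised upper band as APP-KPI immunoreactivity. Any age trend in secreted forms must come from the upper bands seen with the cleavage-specific antibodies.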